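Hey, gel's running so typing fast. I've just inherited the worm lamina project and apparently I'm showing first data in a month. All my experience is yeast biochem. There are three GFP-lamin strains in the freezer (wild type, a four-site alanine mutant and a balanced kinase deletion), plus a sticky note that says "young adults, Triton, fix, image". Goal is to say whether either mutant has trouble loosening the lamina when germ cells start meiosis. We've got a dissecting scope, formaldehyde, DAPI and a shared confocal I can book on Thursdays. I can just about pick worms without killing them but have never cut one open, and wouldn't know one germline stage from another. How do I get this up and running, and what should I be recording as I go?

Your sticky note describes a solubility assay: Triton washes out loosened lamin before fixation. Wild type should lose GFP in early meiosis, while a strongly defective mutant stays bright. A partial defect, plausible in either mutant, can look normal, so also measure lamin's shift from nuclear rim to interior without Triton. A preliminary comparison in a month is realistic.

1. This week, thaw all three strains, grow at 20°C and book your Thursdays. Find out how to recognize deletion homozygotes, usually by loss of a balancer marker. Assay those, but maintain heterozygotes. Ask a worm colleague for an hour's dissection lesson.

2. Practice on wild type. Pick L4s (pale crescent at midbody) and use them 20 to 24 hours later. Put ten in 15 µl egg buffer with about 1 mM levamisole on a coverslip, and cut behind the pharynx with a 25-gauge needle so the gonad spills out.

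3. In week two, pilot extraction. Try 0.1 and 0.5% final Triton for one and five minutes, plus buffer alone. Fix in 2% formaldehyde for five minutes, sandwich with a polylysine slide, freeze on metal on dry ice and flick off the coverslip. Give it one minute in cold methanol, wash in PBS-Tween, stain with 1 µg/ml DAPI and mount.

4. Learn staging by DAPI. From the closed tip, you'll see round mitotic nuclei for about 20 rows, then crescents (meiotic entry), then spaghetti-like pachytene chromosomes. The kinase mutant may lack crescents, so count rows too.

5. In weeks three and four, use the mildest condition that dims wild-type meiotic nuclei but spares mitotic ones. Run all strains together, with and without Triton, aiming for ten gonads each at identical, unsaturated settings. Plot each gonad's background-subtracted meiotic-to-mitotic rim GFP ratio.

6. In buffer-only gonads, take single confocal planes through nuclear centers, keeping interiors above background. Divide mean rim by mean interior GFP, both background-subtracted, for about five nuclei per zone. Divide each gonad's early meiotic average by its mitotic average. Wild type should fall below 1. A mutant consistently nearer 1 suggests impaired loosening even if extraction looks normal, though there's no established cutoff.

Record genotype, hours past L4, temperature, exact Triton and fixation times, microscope settings, zone boundaries and exclusions. Keep raw files and score blind.

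If everything washes out, reduce Triton. If nothing does, check that the gonads are fully out, then extend it. Dissect twice what you need, since gonads float away.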